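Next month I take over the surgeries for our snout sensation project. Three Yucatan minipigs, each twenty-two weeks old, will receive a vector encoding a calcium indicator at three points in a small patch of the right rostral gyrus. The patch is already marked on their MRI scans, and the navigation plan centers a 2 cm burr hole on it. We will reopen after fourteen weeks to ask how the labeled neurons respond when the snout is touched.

Fourteen weeks of skull growth separate injection from imaging, and these pigs are only about five months old. Their bone will thicken and remodel as the brain, hardly changing in size, tilts against it. I expect the lateral part of the original field to be roofed over and the medial part to stay open. I cannot tell what will happen to a centered patch.

Since the snout patch is fixed, I will shift the burr hole laterally until the patch falls in its medial half. The three points will run rostral to caudal, with enough room for the lens and well away from the sagittal sinus and its veins. Support for this placement is descriptive and supplies no exact offset, so I will record site-to-rim distances on both days and use the change to plan future animals.

Once the dura is open, we will relax the brain with 30–45 degrees of head-up tilt and an end-tidal CO2 of 33–35 mmHg. I will pass a flat, clear PDMS disk 5–10 mm under the dural margins and bond it to the dura with glue. Otherwise, adhesions could tear the neurons' surroundings when we return. Next I will inject through the disk and photograph each point with its neighboring vessels. A rigid polypropylene ring goes in afterward to hold back bone and soft tissue, as a separate piece because a rimmed disk is traumatic to insert. I will close the skin over both.

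On imaging day, I will align the vessels with my photographs and work outward from the medial edge. Fourteen weeks is long enough for a membrane to grow under the disk, so if the whole field is murky, I will check for one, remove it and renew the disk. If a single point is missing, its vessels should lead me to the rim. I will cut back the lateral bone, secure the disk again and test for fluorescence before blaming the vector.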